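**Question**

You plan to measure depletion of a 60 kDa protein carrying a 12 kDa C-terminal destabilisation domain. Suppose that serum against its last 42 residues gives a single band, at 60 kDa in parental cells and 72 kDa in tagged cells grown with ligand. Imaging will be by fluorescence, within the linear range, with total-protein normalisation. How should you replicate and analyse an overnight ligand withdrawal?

**Model answer**

Saturation is no concern, since signals will be in the linear range.

A detector made for one form is being applied to another, and might overlook it, as primers for a reference bacterium overlook a divergent gene copy in field isolates. Tail sera can lose all binding to C-terminal fusions, mimicking total depletion. But that requires the tag to abolish recognition, and the 72 kDa band shows that this serum sees the fusion. It is therefore suitable.

Split at least three independent cultures into portions with and without ligand, and run each pair on the same blot. Using this serum, calculate 1 − (withdrawn signal / stabilised signal) from the normalised 72 kDa bands, and report each value with the mean and spread.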